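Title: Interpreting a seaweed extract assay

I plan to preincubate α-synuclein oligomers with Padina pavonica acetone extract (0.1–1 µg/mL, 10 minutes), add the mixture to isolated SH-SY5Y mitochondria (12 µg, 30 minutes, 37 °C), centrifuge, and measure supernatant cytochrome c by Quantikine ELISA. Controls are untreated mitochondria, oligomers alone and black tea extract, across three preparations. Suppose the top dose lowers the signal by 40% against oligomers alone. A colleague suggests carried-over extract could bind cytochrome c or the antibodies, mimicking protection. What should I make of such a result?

A sandwich ELISA for cytochrome c is designed for cell lysates and subcellular fractions. It relies on the analyte staying soluble and on nothing in the sample masking it or disabling the antibodies. A mitochondrial supernatant fits that description, but brown seaweed extract can contain phlorotannins, which bind proteins, so the colleague's concern has a chemical basis.

The amounts make it unlikely. Assuming a reaction of roughly 100 µL, the top dose supplies at most 0.1 µg of crude extract, only part of it tannin, against 12 µg of mitochondrial material plus the oligomers. To mimic protection, that trace would have to hide 40% of the released cytochrome c despite a roughly hundredfold excess of competing material. Antibody interference is less likely still, because membrane-bound compounds leave with the pellet and the remainder is diluted into assay buffer. Tannin interference is chiefly a concern at much higher ratios of tannin to protein.

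The result is best read as a real reduction in oligomer-induced cytochrome c release, with the untreated baseline subtracted to express percentage protection. Spiking a cytochrome c standard into extract-treated supernatant would be an easy confirmation, and near-normal recovery is expected. The design leaves open whether the extract acts on the oligomers or on the mitochondrial membranes.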